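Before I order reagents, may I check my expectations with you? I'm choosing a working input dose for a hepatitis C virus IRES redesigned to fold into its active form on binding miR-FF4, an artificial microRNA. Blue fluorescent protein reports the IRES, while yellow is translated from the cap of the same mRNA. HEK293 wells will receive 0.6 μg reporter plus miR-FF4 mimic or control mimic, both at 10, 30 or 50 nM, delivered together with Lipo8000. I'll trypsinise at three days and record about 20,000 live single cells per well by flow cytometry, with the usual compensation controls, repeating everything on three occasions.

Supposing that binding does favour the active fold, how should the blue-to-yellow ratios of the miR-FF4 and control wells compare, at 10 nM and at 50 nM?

The miR-FF4 wells should have the higher blue-to-yellow ratio at both doses, probably with a wider gap at 50 nM, while the controls stay near a common baseline.

Binding puts more transcripts into the active fold, so you get more blue per unit of yellow. More mimic should occupy more sites until the response saturates, so 30 and 50 nM may look alike. The actual fold change depends on how leaky the unbound IRES is.

Could the mimic shift IRES translation without using your site? Loading cells with small RNA might, but your control matches that load at each dose. To fool you, the effect would have to be specific to the FF4 sequence and favour one mode of initiation, which is unlikely for an artificial microRNA with no intended human target. Differences in delivery or mRNA abundance also largely cancel because both colours come from one transcript.

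I'd order as planned, divide each miR-FF4 ratio by its dose-matched control, and choose the lowest dose that gives close to the maximum induction across your three repeats.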